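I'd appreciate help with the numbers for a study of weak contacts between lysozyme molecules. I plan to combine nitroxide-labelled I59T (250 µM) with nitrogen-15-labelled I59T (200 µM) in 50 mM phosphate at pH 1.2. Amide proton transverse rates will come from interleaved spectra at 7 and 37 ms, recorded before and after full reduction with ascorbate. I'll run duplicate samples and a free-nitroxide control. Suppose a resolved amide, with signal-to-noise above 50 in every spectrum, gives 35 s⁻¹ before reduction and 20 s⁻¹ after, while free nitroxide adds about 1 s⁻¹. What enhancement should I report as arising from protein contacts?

Let's put the subtraction on the board: 35 minus 20 gives 15 s⁻¹ that disappears on reduction, and free nitroxide accounts for about 1 s⁻¹. Now we imagine that the remainder proves wrong despite agreeing duplicates, and ask what we could have missed.

The clearest blind spot is our assumption that reduction changes only the electron spin. If ascorbate also altered unfolding or association, the diamagnetic baseline would move in both duplicates. I59T is destabilised, so its exchange broadening could be sensitive to conditions. But pH 1.2 means roughly 60 mM free acid, which a few millimolar ascorbate barely shifts, and turning the nitroxide into a hydroxylamine is a small change on the partner molecule. To explain the result, these would have to remove over 40% of the total relaxation rate, probably with obvious spectral changes. That is unlikely.

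We might also have lost some radical in acid before measuring, or left some unreduced afterwards. Full reduction is given, and earlier loss would lower the enhancement in proportion without creating a false one. It would matter for calculating a bound population, but we would still have the enhancement of the sample as measured.

Finally, free nitroxide is an imperfect stand-in for a tethered one, which diffuses more slowly and could itself favour a surface patch. Even doubling the background would only move our answer by 1 s⁻¹, while charge repulsion between the proteins limits random approaches. That is comparable to the noise: a signal-to-noise of 50 and a 30 ms interval give at most roughly 1 s⁻¹ per rate, or 1.3 s⁻¹ on the difference.

We should report about 14 s⁻¹ from protein contacts, with a rough uncertainty of 1–2 s⁻¹, stating the raw 15 s⁻¹ and the background correction. It applies at 250 µM spin-labelled protein and needs no rescaling for the 250:200 ratio.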